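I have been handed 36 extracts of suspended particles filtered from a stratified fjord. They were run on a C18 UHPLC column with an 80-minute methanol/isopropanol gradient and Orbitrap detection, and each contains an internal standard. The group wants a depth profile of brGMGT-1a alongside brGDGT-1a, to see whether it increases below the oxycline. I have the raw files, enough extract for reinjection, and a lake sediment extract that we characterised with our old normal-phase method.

These data arise as lipids leave the column and are recorded by mass, so an extracted trace shows everything with the chosen formula. My target shares its formula with the one-ring brGDGT-1b, which makes choosing the peak my biggest decision.

I am tempted to look early. Bridged isoprenoid tetraethers precede their unbridged partners on C18, and brGMGTs run about 20 minutes late in normal phase, an order I might expect to reverse. But the analogy fails here. I should expect brGMGT-1a just after brGDGT-1a, as a double peak roughly 0.4 and 0.7 minutes later. An early window could have me reporting it absent at every depth.

First I will find brGDGT-1a at m/z 1022.010 in each file. Then I will extract 1019.994 and examine the following minute, tail included, before going through the remaining trace. I need mass windows near 3 ppm, since the compounds may overlap and the target's second carbon-13 peak sits only about 9 ppm below brGDGT-1a.

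Next I will reinject for MS/MS on every candidate. An unbridged lipid readily loses a whole alkyl chain, while the bridge suppresses that loss. Position and mass alone cannot settle the assignment.

Those offsets come from a single method, and the reason for the order is unknown. I will therefore run our lake extract in both modes, confirm that it contains brGMGTs, compare the distributions and measure our own spacing.

Finally, I will integrate both confirmed peaks without giving them normal-phase isomer names, add the protonated, ammonium and sodium signals where present, and divide by the internal standard. That lets me compare depths, although a true ratio between the two lipids would need response factors. Any more highly methylated brGMGTs will need their own checks.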